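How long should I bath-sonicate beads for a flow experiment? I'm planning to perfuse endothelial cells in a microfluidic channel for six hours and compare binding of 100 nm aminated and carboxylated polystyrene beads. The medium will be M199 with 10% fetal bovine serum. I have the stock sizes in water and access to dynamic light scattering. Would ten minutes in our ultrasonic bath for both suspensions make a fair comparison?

Giving both tubes equal sonication is standard, but equal handling can produce unequal suspensions. Cup-horn sonication clumps Magsphere's roughly 50 nm aminated polystyrene in RPMI 1640 with 5% fetal bovine serum, while its carboxylated counterpart stays mostly single. That need not carry over to your beads, medium and bath, but if it does, you could mistake clump deposition for stronger binding.

Skipping the bath blindly could leave stock clumps intact, so test first. Make one fresh suspension of each bead in your perfusion medium. Vortex half, sonicate half, and read both by light scattering right away. Include bead-free medium handled both ways, since serum contributes small peaks.

You want one dominant peak near 100 nm, or slightly above, and a polydispersity index (size spread) no higher than about 0.2. Check by electron microscopy that singles predominate, and remeasure after six hours to account for drift.

If both halves look bad, revisit the stock, medium and concentration. Otherwise, use the bath only for a bead type it improves, and vortex the rest.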